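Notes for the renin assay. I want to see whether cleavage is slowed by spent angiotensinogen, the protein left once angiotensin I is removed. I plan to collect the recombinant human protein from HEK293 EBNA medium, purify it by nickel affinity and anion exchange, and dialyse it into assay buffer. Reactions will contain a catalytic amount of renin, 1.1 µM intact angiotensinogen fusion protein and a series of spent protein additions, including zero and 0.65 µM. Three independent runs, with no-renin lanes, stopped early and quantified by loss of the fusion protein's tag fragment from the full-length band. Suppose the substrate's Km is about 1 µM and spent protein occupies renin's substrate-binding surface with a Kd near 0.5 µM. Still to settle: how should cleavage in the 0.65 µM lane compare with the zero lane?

If spent protein occupies the surface that binds substrate, it should act as a competitive inhibitor, with Ki equal to its Kd of about 0.5 µM. Renin is present in catalytic amounts, so free and added concentrations are effectively equal. Stopping early keeps substrate near 1.1 µM and limits the spent protein generated during the reaction.

The initial rate is v/Vmax = S/[Km(1 + I/Ki) + S].

With no addition, this gives 1.1/(1 + 1.1), or about 0.52.

With 0.65 µM spent protein, the apparent Km rises to 1 × (1 + 0.65/0.5) = 2.3 µM. The rate becomes 1.1/(2.3 + 1.1), or about 0.32. The ratio of the two rates is 0.62.

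Could simply adding more protein slow renin by this much? At roughly 50 to 60 kDa, 0.65 µM is only about 0.035 mg/ml. Crowding and viscosity generally become important at tens of mg/ml, around a thousand times higher. Dialysis into assay buffer also removes the imidazole and salt from purification. If anything, a little extra protein would protect dilute renin from loss to the tube wall. A nonspecific protein effect is too small to account for the predicted slowing.

On the gel, the no-renin lanes define the uncleaved starting amount. If the zero lane has converted 20% of its substrate, the 0.65 µM lane should have converted roughly 12 to 13% at the same time point. It will retain more full-length protein and show less released tag fragment. Across the series, cleavage should fall steadily, reaching half the uninhibited rate at about Ki(1 + S/Km), or 1.05 µM spent protein.

The 0.65 µM lane should show about 60% as much cleavage as the zero lane, a reduction of roughly 40% caused by competitive product inhibition.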